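Seedlings lacking a Golgi phosphate transporter leak phosphate, and still leak when it is massively overexpressed. A hasty reader would call the construct inactive. In fact it works, but a little protein strays to the cell surface, where it probably exports phosphate.

Likewise, a light-driven enzyme making the messenger cAMP should redirect brain organoid development only from cilia. Run for weeks, it also works from the cytosol, possibly by flooding both compartments. In each case, oversupply seems to let activity escape its proper place.

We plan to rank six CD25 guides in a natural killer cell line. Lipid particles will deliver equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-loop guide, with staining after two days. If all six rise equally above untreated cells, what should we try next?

MPH's proper place is on the guide's loops, and an abundant protein may outrun such confinement. In T cells, excess MPH can activate promoters without a targeting guide. Suspect that here, since it would give good and dead guides similar scores.

1. Package the RNAs separately. Per 100,000 cells, fix dCas9-VP64 at 80 ng and guide at 100 ng.
2. Dilute MPH from 100 to 0.1 ng, including zero and the T cell starting point, 0.6 ng.
3. At each dose, subtract the percentage positive with a scrambled MS2-loop guide from that with a targeting guide.
4. Rank guides at the lowest dose that nearly maximises this difference while scrambled wells stay near untreated levels.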